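This method is for screening plants engineered to overexpress their own thiamin genes THIC and THI1 together. In Arabidopsis seedlings with both 35S-driven transgenes, total transcripts of both genes can stay near wild type while the transgenes are expressed and free thiamin rises more than tenfold. Screening on totals alone therefore discards productive lines.

The plant probably turns down its native copies, offsetting the transgenes. Thiamin pyrophosphate (TPP) represses native THIC through a riboswitch in the 3′ untranslated region, which a coding-sequence transgene lacks. Native THI1 transcript can also fall, as it does in some THIC-only lines, by an unknown mechanism.

Measure transgene-specific transcript alongside the total for each gene by RT-qPCR, confirming that wild type gives no transgene signal. One workable arrangement is to sample RNA and metabolites from the same plates at a fixed time of day, scaling totals to wild type and transgene signals to a weak confirmed overexpressor. These separate scales cannot give the transgene's share of the total. To see whether native transcript has fallen, assay an untranslated region absent from the construct and shared by all splice variants.

Transgene expression does not guarantee yield, so quantify free thiamin, thiamin monophosphate and TPP individually by LC-MS/MS. One way to prepare samples is to extract 120 mg of seedlings for 30 minutes at 74°C. Split the extract, and incubate half with 10 U of acid phosphatase at 45°C and half with an equal volume of water at 4°C, both for 24 hours. Thiamin in the treated half gives total vitamin B1, which should match the molar sum of the three vitamers in the untreated half.

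Report free thiamin and total B1 separately, and judge nutritional gain by the total. Free thiamin makes up only about 3% of wild-type seedling B1 and TPP rises less than twofold, so expect at best about three times the normal total. Thiamin can also rise while TPP falls, leaving the total unchanged.

Flat transcript totals occur in whole seedlings grown on sucrose plates and sampled at midday, with or without an added TH1 transgene. For seeds, soil-grown plants, crops, other promoters or other sampling times, include the inexpensive transgene-specific assay anyway, and check on a few lines whether totals track thiamin before committing to vitamer measurements on every line.

Totals generally do reveal overexpression in single-gene Arabidopsis lines, though these gain little vitamin, and they also reveal TH1 overexpression in three-gene lines. When THIC and THI1 are combined, keep lines that express the transgenes even if their totals look normal, and choose among them by measured vitamers.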